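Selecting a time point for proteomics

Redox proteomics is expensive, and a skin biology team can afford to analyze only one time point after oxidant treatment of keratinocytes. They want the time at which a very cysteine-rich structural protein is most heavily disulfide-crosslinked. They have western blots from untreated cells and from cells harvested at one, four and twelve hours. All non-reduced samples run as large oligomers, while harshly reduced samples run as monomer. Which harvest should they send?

Most people would first measure the non-reduced oligomer bands and choose the darkest. Once all the protein is oligomeric, however, that intensity mainly reflects abundance and transfer. Further disulfides can accumulate without moving any more protein into the band. The harvests should instead be ranked under partial reduction, which is expected to liberate sparsely bonded subunits before densely bonded ones.

Begin with fresh lysates containing N-ethylmaleimide and no reductant, so that free thiols cannot pair during extraction. Should this alone reveal measurable monomer beside the oligomer, non-reduced lanes will suffice.

If it does not, calibrate with the untreated sample and one treated sample. In a fume hood, prepare SDS aliquots of each at 0, 1, 4, 10 and 30% final β-mercaptoethanol. These levels are only a proposal, so the working dose must be found by experiment. Do not stop at 4%, since this conventionally complete dose may leave much of a cysteine-rich protein linked. Give every aliquot the same protein concentration, exposure time and heating, such as ten minutes at 98°C.

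Run the samples as neighbors at each dose, with a ladder, and put a reductant-free negative control between the zero-dose pair and the rest to buffer diffusion. Blot the entire gel, wells included. Express oligomer as a fraction of monomer plus dimer plus oligomer. Increasing doses should shift signal toward monomer without reversing the order of the samples. Disregard doses at which both are wholly oligomer or wholly monomer.

Now adopt a dose that leaves both forms plainly visible in untreated cells, and run the full time course at that dose from independent cultures. Send the time point that reproducibly retains the largest oligomer fraction. If none stands out, the blot gives no basis for preferring one. This ranking measures resistance to reductant, so it guides the choice indirectly and does not establish the oligomer fraction in intact cells.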